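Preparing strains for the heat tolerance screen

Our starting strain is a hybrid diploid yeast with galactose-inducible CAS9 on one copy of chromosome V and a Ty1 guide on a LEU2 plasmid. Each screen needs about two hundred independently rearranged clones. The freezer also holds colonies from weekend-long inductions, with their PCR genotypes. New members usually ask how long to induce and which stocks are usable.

Colonies from long inductions probably arise when cutting alters the genome and removes CAS9 along the way, halting further change. Cells that continue cutting seldom live. Most survivors thus lack CAS9 but carry about three alterations, much like briefly induced cells.

1. Induce for two to four hours, then transfer to glucose. A whole weekend adds little per clone and requires plating about a thousandfold more cells.
2. Retain stocks that lack CAS9, because they are still likely to be rearranged. Log the event responsible separately, as it was under selection.
3. Cure the guide plasmid before analysis, because glucose does not fully silence CAS9.
4. Sequence a few clones first, since the expected yield is only thinly supported. Count paired terminal losses and gains once, as one rearrangement can produce both, and confirm them on chromosome gels.
5. Report rates only from short inductions, as events divided by clones, assuming one division. Even this is approximate because Cas9 can persist, and nobody knows when the weekend clones stopped cutting.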